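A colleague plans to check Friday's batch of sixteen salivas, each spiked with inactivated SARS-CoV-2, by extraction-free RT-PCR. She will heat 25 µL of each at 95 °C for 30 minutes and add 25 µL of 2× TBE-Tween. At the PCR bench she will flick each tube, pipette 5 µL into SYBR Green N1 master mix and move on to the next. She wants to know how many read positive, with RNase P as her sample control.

The heating and buffer are fine, but the flick should go. Although meant to make the aliquot representative, mixing at that moment lifts the sediment and increases Ct. Certain spiked salivas are scarcely affected and others become negative, so her count could come out too low.

She should mix on adding buffer, rack the tubes at the PCR bench and leave them for no less than five minutes. She should then pipette from the upper layer alone, waiting again if any deposit rises.

Not every lab sees the same effect. To learn whether hers does, she should reserve half of each preparation, mix it just before loading, and run it in replicate beside the settled half. Later or absent Ct values that recur in the mixed halves, even for a minority of salivas, would confirm it.

Around one in ten spiked salivas will still be missed after settling, and a good RNase P signal won't reveal that. My recommendation is to approve the run with a five-minute rest in place of the flick.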